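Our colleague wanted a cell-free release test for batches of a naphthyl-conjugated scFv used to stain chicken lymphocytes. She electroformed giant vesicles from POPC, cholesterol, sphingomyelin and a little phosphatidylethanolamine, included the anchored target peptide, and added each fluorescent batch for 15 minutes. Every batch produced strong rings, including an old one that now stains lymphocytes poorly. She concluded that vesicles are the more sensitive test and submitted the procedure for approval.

This test may pass reagent that no longer recognizes its target. The naphthyl group can bind lipid on its own, and both cholesterol and phosphatidylethanolamine encourage such binding, probably because their small headgroups leave hydrophobic patches accessible. Lymphocytes have a carbohydrate layer that likely prevents it. Matching their lipids does not reproduce that layer.

Before approval, she should give the vesicles a polymer coat. Keeping her lipid proportions, she should prepare peptide-free batches spanning 0 to 5 mol% DSPE-PEG2000 and apply the stickiest reagent lot at the test concentration. For 20 or more vesicles each, she should calculate equatorial intensity over background, then adopt the least PEG that makes the conjugate indistinguishable from scFv lacking naphthyl. Roughly 3 mol% is a reasonable expectation, but it is borrowed from one Fab and needs checking for this protein and mixture.

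She can then restore the peptide at one per 250 lipids, mixing it in solvent before electroformation. A lot should pass only if it stains those vesicles while leaving coated blank and alanine-mutant vesicles dark. The verdicts should also agree with staining of antigen-positive and antigen-negative cells.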